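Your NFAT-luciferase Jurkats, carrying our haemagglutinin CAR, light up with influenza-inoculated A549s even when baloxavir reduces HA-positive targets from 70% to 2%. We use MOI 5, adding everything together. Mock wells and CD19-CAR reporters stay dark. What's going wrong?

Most likely the reporters are seeing HA from the inoculum. Baloxavir blocks viral transcription but leaves incoming virions and their attachment intact. At MOI 5, virions bound to A549s can cluster the CAR while barely registering by flow. Adding everything together also lets virus bind the Jurkats directly, through both sialic acid and the CAR.

I'd consider these causes, in order:

1. Input virus is coating the targets or reporters. Adsorb it to the A549s for an hour, wash three times, and culture for 16 hours or so before washing again and adding Jurkats for 5 to 6 hours. Keep baloxavir present throughout in the treated arm. Dropping to MOI 0.5 to 1 reduces carryover further.

2. The stock contains HA-bearing debris, especially if it is crude supernatant or allantoic fluid. Washing helps here too, but if the signal persists, clarify the stock and pellet it through a sucrose cushion, or gradient-purify it for better removal of membrane fragments.

3. Residual HA expression is enough to trigger a sensitive reporter. The remaining 2% could contribute, as could dim cells below your gate. Mix washed, infected A549s into mock cells at 2% and see how much signal that gives. If it is substantial, lower the MOI or titrate baloxavir upwards.

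The quickest test is one plate comparing your current setup with the washed, delayed version, each using live virus, live virus plus baloxavir, and a matched dose of UV-inactivated virus. Include Jurkats plus virus and baloxavir without A549s. Light in those target-free wells shows that the inoculum is sufficient, and a response to UV-inactivated virus on A549s also implicates input HA. Confirm inactivation by NP staining.

The assay is reporting newly made HA once the UV and baloxavir wells fall near mock while untreated infection stays bright. That HA could be on cells or on progeny virions released during coculture, which washing and UV controls miss. To claim infected-cell recognition, pair surface HA staining with specific lysis by primary CAR T cells. If you can't separate input from new HA, use HA-transfected A549s to establish recognition of cell-expressed antigen, and report infection results against the UV control.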